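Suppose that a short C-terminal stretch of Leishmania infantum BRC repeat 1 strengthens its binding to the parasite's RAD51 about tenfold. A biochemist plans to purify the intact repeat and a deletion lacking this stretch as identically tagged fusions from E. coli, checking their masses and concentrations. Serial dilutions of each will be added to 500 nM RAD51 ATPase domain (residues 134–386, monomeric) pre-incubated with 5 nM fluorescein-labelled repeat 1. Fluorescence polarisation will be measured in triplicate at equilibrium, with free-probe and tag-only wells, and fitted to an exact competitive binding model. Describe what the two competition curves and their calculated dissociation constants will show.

The first thing to consider is whether the truncated RAD51 still offers the surface that this stretch binds. BRC repeats engage the ATPase domain, with the FxxA motif occupying the oligomerisation pocket and the downstream residues running across the same domain. To lose your tenfold effect, the stretch would have to draw much of its binding energy from the missing N-terminal region, and nothing here suggests that. Using a monomer also helps, because RAD51 self-association would otherwise compete for the repeat's binding site.

You might also wonder whether 500 nM protein is enough to turn both curves into indistinguishable stoichiometric titrations. It does put a floor under the midpoints, but the probe is itself repeat 1, so a tenfold weaker competitor still has to work harder to displace it. As a rough illustration, if probe and intact repeat both have a Kd of 300 nM, the midpoints fall near 1.2 µM for the intact repeat and 8 µM for the deletion. Even with a Kd of 10 nM, they would be near 1 and 6 µM. Such tight binding would make absolute constants harder to determine, but would not hide the difference, and the exact model accounts for depletion.

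You should therefore see both curves fall from the same high polarisation towards the free-probe value, with the tag-only wells staying high. The deletion curve will lie to the right, probably by somewhat less than tenfold, and may need around 100 µM competitor or more to approach its lower plateau. With the probe's Kd from a direct titration entered into the fit, the deletion's calculated Kd should be about ten times that of the intact repeat. That corresponds to the stretch contributing roughly 1.4 kcal/mol of binding energy at room temperature.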